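Adhesion that is good enough for setting up may not be good enough for the experiment itself. I have met this twice in my reading.

Cultured intestinal glands sit securely on their dish until they are given magnesium-free buffer. Then they can detach, probably because their adhesion proteins need magnesium. Losing them during stimulation inflates the share of hormone apparently secreted.

Evaporated carbon can cover a support completely, yet shift when enough ionic liquid is deposited on it. Droplet shapes attributed to carbon then partly describe the exposed support. In both cases, the calculation assumes that something is still where it was put.

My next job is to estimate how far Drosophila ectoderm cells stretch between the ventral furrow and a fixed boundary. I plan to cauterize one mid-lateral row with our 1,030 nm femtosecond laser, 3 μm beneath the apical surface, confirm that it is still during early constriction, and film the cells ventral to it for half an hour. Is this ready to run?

My row is the attached layer, and furrow traction is the challenge that buffer and ionic liquid supplied. If the row slips, cells can travel instead of stretching, and I will probably underestimate their extension against a fixed boundary. My early check proves little, since lateral ectoderm hardly moves then anyway. Its shift starts about six minutes after ventral cells lose 20% of their apical area.

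Unlike those experimenters, I can't soften the challenge, because I need the pull. What I can change is known from practice: anchors placed 2–5 μm deep give way, while those at the junction of epithelium and vitelline membrane endure through invagination. Before running, I will move the focus to that junction and follow its curvature. I will also include the row in every movie, draw a kymograph across it, and stop measuring if it starts moving ventrally.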